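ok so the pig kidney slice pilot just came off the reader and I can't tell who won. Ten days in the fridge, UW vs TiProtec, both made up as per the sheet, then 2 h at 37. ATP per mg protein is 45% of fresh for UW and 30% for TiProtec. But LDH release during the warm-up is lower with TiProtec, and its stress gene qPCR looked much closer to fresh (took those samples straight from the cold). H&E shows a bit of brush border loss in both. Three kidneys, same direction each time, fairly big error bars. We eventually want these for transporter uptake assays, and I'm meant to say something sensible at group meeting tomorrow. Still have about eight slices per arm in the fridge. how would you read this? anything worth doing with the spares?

No winner yet, though I'd lean slightly towards UW because ATP after rewarming is your most relevant readout for active transport. Three kidneys agreeing is encouraging but not conclusive, and 2 h may be too early to judge recovery.

I'd set the qPCR aside. Transcription largely stops in the cold and much of the stress response appears on rewarming, so looking like fresh doesn't show protection. Also check whether your UW recipe included dexamethasone and insulin, which could shift expression and metabolism. Lower LDH with TiProtec could be real membrane protection, or those slices may have already leaked their LDH in the fridge. Assay the storage fluid today if you can, with each unused solution as a blank.

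Spend the spares on uptake, and soon, noting the extra storage days. Rewarm all eight per arm for 2 h in well oxygenated medium. Use six for uptake, ideally a pair from each kidney, with and without inhibitor. A reasonable start is 10 µM fluorescein for 20 to 30 min at 37 °C, with or without 1 to 2 mM probenecid, followed by ice-cold washes and lysis. The probenecid-sensitive signal per mg protein gives you basolateral organic anion transport. If your targets are apical, the brush border loss matters more, and slices are a poor fit anyway because the lumens collapse.

Culture the last two per arm overnight, then halve them for ATP and qPCR to get a hint of whether they're recovering or dying. Pick whichever solution preserves inhibitable uptake. If neither does, try 1, 3 and 5 days of storage next, and include fresh uptake controls either way.

For tomorrow, I'd say: "Both arms are well below fresh at ten days. UW gave higher ATP and TiProtec released less LDH on rewarming, but the pilot can't separate them. Transporter function will decide it."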